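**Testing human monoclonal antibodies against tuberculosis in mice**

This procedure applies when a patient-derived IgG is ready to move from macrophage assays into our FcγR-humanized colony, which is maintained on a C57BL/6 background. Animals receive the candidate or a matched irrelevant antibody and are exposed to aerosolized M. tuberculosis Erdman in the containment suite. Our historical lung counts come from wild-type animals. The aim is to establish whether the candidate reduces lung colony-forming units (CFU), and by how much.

1. **Set the harvest for about day 21 unless local data support another date.** Do not import the two-week wild-type endpoint. For unknown reasons, humanized mice can have lower lung burdens at that stage without any treatment, which may leave too little range to show protection. The strains are broadly alike by week four.

2. **Run an untreated time course when resources permit.** Expose both strains together and harvest seven or eight of each at weeks two, three and four. Adopt the first time at which humanized burdens are near wild-type levels and comfortably above the detection limit. This matters because the default rests on one laboratory's experience, may reflect colony effects, and is not a proven optimum. Any other engineered line needs its own time course.

3. **Calculate group size from humanized animals.** Use n ≈ 16 × (SD/difference)² for 80% power, with both terms in log10 CFU. An assumed SD of 0.5 and a target difference of 0.5 require 16 per group. Wild-type variability may not transfer. Groups may contain equal numbers of males and females.

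4. **Inject 50 μg intraperitoneally one day before exposure and ten days afterward.** The second injection maintains antibody exposure through the longer experiment. Dose controls on the same days.

5. **Save serum before dosing and at necropsy.** Compare anti-human IgG titers, especially if the experiment runs beyond four weeks. They generally take four to five weeks to rise, so they seldom justify an earlier harvest.

6. **Make lung CFU the primary outcome.** Bacteria may remain undetectable in spleens at three weeks. Analyze such counts as left-censored, for example by Tobit regression, because a blank plate shows only that the burden was below the limit.

7. **Inspect the controls before reporting a failure.** Subtract the expected log reduction from their mean log burden. If the answer lies near or below the detection limit, the experiment could have missed a protective antibody.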